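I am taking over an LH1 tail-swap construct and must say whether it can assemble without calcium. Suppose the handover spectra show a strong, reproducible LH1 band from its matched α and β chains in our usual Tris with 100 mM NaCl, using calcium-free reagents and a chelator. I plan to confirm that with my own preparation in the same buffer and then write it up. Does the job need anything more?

I would worry about the buffer if the calcium-free band were missing. A chimera that barely assembles near 0.02 M ionic strength can give no signal near 0.06 M, and calcium then looks necessary when it is only useful. In that event I would move to low salt before concluding anything. I would also hesitate if the spectra came from wild type, which cannot stand in for an engineered pair.

Here, though, the supposed band is strong, comes from the construct itself and appears in 100 mM NaCl without calcium. There is no apparent requirement for salt to have created. Lowering the ionic strength could alter the yield, but it could not undo that demonstration.

So I will mix the two chains with bacteriochlorophyll a in the usual buffer, keeping the chelator, dilute the octyl glucoside to form B820, chill to 4 °C and scan. Whether calcium improves the yield is a separate question from the one I was given. Once the band repeats, I will report that calcium is dispensable for assembly and keep our buffer.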